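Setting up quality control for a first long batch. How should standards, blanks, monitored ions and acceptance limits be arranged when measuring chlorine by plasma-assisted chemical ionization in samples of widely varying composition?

I would bracket samples closely and spike every matrix type, because clean standards cannot reveal matrix effects. These are reasonable starting limits:

1. Begin with a blank, six standards and an independent check, accepting ±10% (±20% at the lowest level).
2. Repeat a midrange standard and blank every ten samples and at the end. Require ±10% and blanks below half the quantification limit, or recalibrate and rerun that block.
3. Include a preparation blank and duplicate per twenty samples, with duplicates agreeing within 15% and spikes recovering 80 to 120%.
4. Record both chlorine isotope ions, requiring ratios within 10% of standards.
5. Plot the raw reagent ion and flag dips beyond 15%, since depletion can inflate normalized results. With a chloride-selective metal such as lead, dips can overstate chlorine signal loss, probably because the converted ions still ionize HCl, so base any correction on spike recovery.

Dilute flagged samples fivefold and rerun, using standard additions if the results disagree.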